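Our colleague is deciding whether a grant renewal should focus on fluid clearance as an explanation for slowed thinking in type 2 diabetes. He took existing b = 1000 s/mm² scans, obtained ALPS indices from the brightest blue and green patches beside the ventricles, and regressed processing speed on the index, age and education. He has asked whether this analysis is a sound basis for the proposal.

The predictor needs checking first. Left–right fibres can inflate ALPS without visibly altering colour or fractional anisotropy, so his regression may be tracking wiring.

He should darken voxels whose middle-to-smallest eigenvalue ratio, λ2/λ3, exceeds about 1.8, after piloting that empirical threshold on known crossings. Blind to the scores, he should then place fresh regions clear of dark voxels and present both regressions. A weakened association may partly reflect fibre architecture, although masking can remove real signal too. A surviving association still would not prove impaired clearance.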